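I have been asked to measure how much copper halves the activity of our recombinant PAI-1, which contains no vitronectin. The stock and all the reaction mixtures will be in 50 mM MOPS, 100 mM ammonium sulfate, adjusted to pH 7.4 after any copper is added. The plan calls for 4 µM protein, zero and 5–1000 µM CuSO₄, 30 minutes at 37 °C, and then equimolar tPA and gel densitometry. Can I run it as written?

My one concern would be a stabilising buffer hiding the response. PAI-1 looks resistant to copper when it is challenged in high ammonium sulfate, around 250 mM. Here the reactions contain 100 mM, and so does the stock, so adding protein cannot push the salt up. That level gives a measurable curve, with a midpoint of roughly 150 µM, comfortably inside the planned range. No buffer change is needed. I will run the series as written, subtract background, normalise to the incubated copper-free sample and read off the half-inactivating dose.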